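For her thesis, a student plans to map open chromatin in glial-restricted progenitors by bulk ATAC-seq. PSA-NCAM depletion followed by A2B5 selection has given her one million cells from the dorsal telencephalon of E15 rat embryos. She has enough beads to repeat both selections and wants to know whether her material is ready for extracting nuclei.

How many progenitors should she expect?

She may have only about 200,000, with postmitotic neurons making up the rest. This estimate is thinly supported, so she should count βIII-tubulin-negative cells herself.

Would the spare beads help?

They would not, because both populations have the phenotype being selected.

What will separate them?

Neurons adhere and survive less well in serum-free DMEM/F12 with N2 and 10 ng/mL bFGF on fibronectin/laminin. She should allow about seven days and two passages, discard floating cells, and verify that βIII-tubulin staining has disappeared. Her map will then describe cultured progenitors.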